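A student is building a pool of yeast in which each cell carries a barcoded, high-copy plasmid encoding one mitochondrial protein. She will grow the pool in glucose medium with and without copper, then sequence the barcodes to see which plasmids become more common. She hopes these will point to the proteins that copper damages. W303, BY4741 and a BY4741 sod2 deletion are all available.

**Which strain should carry the pool?** She should use BY4741. Enrichment requires a growth advantage, and this strain's mild Hap1 defect in respiratory regulation lets extra ferredoxin provide one. Robust W303 can hide that advantage. Evidence beyond ferredoxin is lacking, so she should pilot both.

**Would the sod2 deletion sharpen the signal?** No. Without that antioxidant defense, extra ferredoxin can worsen copper toxicity, depleting a true target's barcode.

**How could W303 still reveal a target?** She could compete partially functional alleles against wild type in barely inhibitory copper and look for copper-dependent depletion.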